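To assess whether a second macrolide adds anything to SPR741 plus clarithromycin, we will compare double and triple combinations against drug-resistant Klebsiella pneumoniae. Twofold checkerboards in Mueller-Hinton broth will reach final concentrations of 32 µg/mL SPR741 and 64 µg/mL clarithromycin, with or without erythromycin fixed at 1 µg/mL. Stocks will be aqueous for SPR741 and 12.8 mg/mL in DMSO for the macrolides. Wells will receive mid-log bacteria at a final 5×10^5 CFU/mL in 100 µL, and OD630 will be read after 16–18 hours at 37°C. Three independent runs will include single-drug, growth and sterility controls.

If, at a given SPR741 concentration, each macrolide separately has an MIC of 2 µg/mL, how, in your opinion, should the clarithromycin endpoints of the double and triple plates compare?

The straightforward expectation is a clarithromycin endpoint of 2 µg/mL on the double plate and about 1 µg/mL on the triple plate. Both macrolides act at the same ribosomal site and are equally potent at this SPR741 concentration. Erythromycin at 1 µg/mL supplies half an inhibitory dose, leaving clarithromycin to supply the other half. Their fractional inhibitory concentrations sum to 0.5 + 0.5 = 1, which is additivity.

DMSO could undo this reading if it suppressed growth near the endpoints, particularly if the triple wells contained more. However, even 64 µg/mL clarithromycin is a 200-fold dilution of stock, giving 0.5% DMSO, well below the several per cent usually needed to inhibit Klebsiella. Erythromycin adds only about 0.008%. At the predicted endpoints, both plates contain 2 µg/mL total macrolide and therefore the same DMSO concentration, about 0.016%. Solvent cannot plausibly explain a difference between them.

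The predicted shift is one dilution step, so ordinary MIC variation may obscure it in an individual run, and the three runs should be read together. The straightforward expectation holds: the clarithromycin endpoint should fall from about 2 to 1 µg/mL, with erythromycin contributing no more than the same amount of extra clarithromycin would.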